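# Testing whether object tracking and colour memory interfere

When adults track moving discs during a colour memory retention interval and answer both tasks, memory suffers but tracking often shows no cost, especially if reported first. Observers differ, and some do track worse. Calibrating both tasks does not cure the imbalance. When the tasks start together, are probed together and require only one answer, both suffer. Expect drops of roughly 10 to 20 percentage points.

Why the designs differ is not established. Nesting may favour tracking and hide its cost. Alternatively, starting together may create a cost through competition during encoding, so mutual costs do not prove shared storage.

To test for mutual interference, use the concurrent design. These settings are workable, though not proven best.

1. Calibrate each task alone for each observer. Set disc speed first (2–20 degrees per second), then colour count (3–7) with the discs moving at that speed. Run 50 broadly spaced trials and 50 near threshold per task. Aim for 70% correct, expecting about 75% with practice. Shortened calibration may weaken the result.
2. On grey, show the memory colours and ten black tracking discs together for about 1.2 seconds, marking five targets with white rings.
3. Remove the rings and turn the memory discs white, leaving them stationary during several seconds of tracking. Keep objects at least 2.5 degrees apart.
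4. Stop the motion and show both probes together. Ring one tracking disc, a target on half the trials. Restore the colours, with one new colour on half the trials.
5. Only then ask one randomly chosen question.
6. Include single-task blocks with identical displays, collecting about 250 responses per task and load from each observer.
7. Analyse individuals as well as the group, because averages can hide tracking costs. Fit logistic regressions with task, load and their interaction. Each cost is logit(single accuracy) minus logit(dual accuracy), where logit(p) = ln[p/(1−p)]. Individual tracking costs may miss corrected significance thresholds.

Whether this extends to other task pairs or instructed priorities is not established. Nesting remains appropriate for asking only whether tracking disrupts stored colours, but an absent tracking cost is then weak evidence of independence.

To choose, pilot nested and concurrent blocks against single-task baselines, matching target number, exposure and the single question. If both show tracking costs, use either. If only one does, use that, staggering concurrent cues before claiming shared storage. If neither does, rule out ceiling performance and add trials before concluding independence.

If you cannot pilot, use the concurrent design and claim only general interference.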